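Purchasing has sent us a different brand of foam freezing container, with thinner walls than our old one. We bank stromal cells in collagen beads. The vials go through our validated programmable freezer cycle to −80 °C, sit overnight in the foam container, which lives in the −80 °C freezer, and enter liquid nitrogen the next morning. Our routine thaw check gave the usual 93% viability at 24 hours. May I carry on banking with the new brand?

Yes, carry on. A change of container matters when its insulation sets the freezing rate. In that case, cooling times can vary severalfold and cause injury that next-day staining overlooks, so you would record a curve and follow recovery for longer. Your vials, however, have already reached −80 °C under programmed control before they touch the foam. It serves only as a cold rack, and its wall thickness cannot alter how they froze. Keep the validated cycle, move the vials promptly, and accept this batch on your normal thaw check.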